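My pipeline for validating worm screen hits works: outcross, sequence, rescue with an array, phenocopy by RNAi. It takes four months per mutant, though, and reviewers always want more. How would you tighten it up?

I'd make CRISPR the main proof of causality and merge outcrossing with mapping. Recreating the lesion in the starting strain and reverting it in the mutant answers reviewers better than arrays and RNAi, which bring overexpression, mosaicism and variable knockdown. For a straightforward recessive hit, aim for eight to ten weeks.

Cross once to the unmutagenized parent, scoring dominance and X linkage as you go. Pick 20 to 50 mutant F2s, confirm them in the F3, and sequence the pool at about 30-fold coverage, using the induced variants as markers. Sequence the parent once to subtract background. Hawaiian mapping gives denser markers, but its modifiers can upset behavioral or subtle phenotypes. With many hits, sequence them all immediately, because independent alleles in one gene plus noncomplementation nearly settle the matter.

For the best one or two candidates, inject Cas9 ribonucleoprotein with a single-stranded oligo carrying about 35 bases of homology on each side. Cut within about 10 bases of the change, and add silent changes that block recutting and create a restriction site. Inject 15 to 20 animals with a dpy-10 or rol-6 marker, genotype F1s from the best broods, and keep two independent lines. Use an unlinked marker such as unc-58 if your gene is near dpy-10 and rol-6 on chromosome II.

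Run the reversion and a deletion in parallel, checking the CGC and the Japanese NBRP for existing alleles first. The deletion shows whether your allele behaves as a null, which is often the next reviewer question. Even a recessive missense allele that passes rescue and RNAi phenocopy can make a harmful protein, such as a signal-regulated transcription factor stuck repressing. If yours is more severe than the deletion, apply RNAi to the mutant itself, where improvement points to such a product, and infer the gene's normal role from the null. Continue backcrossing while you wait.

Keep arrays for intervals with many candidates or quick tissue-specific rescue, and use single-copy insertion when dosage matters. RNAi remains a cheap way to triage candidates, though a negative means little. For hits headed into a paper, a combined fluorescent and auxin degron tag gives expression, site of action and timing from one allele.

Finally, batch mutants at each step, and agree on a stopping rule, such as two independent alleles plus reversion or rescue, scored blind.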